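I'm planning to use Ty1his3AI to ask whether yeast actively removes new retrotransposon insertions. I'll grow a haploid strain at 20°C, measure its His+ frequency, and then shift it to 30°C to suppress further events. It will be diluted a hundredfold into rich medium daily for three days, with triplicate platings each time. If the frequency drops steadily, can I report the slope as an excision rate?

You would be following a proportion while both kinds of cell keep reproducing. A proportion can fall without any individual losing its mark, because even a modest growth handicap compounds each generation. HIV researchers meet this when integrated reporter copies dwindle in dividing T cells, probably because the cells expressing viral genes are outgrown.

Your His+ cells face about twenty doublings alongside unmarked competitors. His+ frequency does decline during regrowth at 30°C, and more doublings bring more loss. The likely explanation is a fitness cost of Ty1 activity, although that is unproven. Your slope would credit all such loss to excision, and could suggest a removal process where none exists.

Don't treat the frequency as a lasting tally of insertions. For your baseline, grow all cultures through the same eleven or so doublings, harvest in mid-exponential phase, and plate directly. Waiting until early stationary phase can lower apparent rates about sixfold. If you then passage them, report only retention per doubling, w = (f1/f0)^(1/g), where f0 and f1 are the frequencies before and after g doublings. Get g from colony-forming units, because many stationary cells never restart and the rest divide more than your dilution implies.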